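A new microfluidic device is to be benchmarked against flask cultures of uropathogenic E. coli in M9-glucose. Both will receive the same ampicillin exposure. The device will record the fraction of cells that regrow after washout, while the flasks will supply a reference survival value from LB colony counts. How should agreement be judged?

A colony requires both survival and recovery. If S is true survival and r is plate recovery after treatment relative to before, plates report rS. An accurate device reports S, so the ratio of device to plate is 1/r.

For at least one uropathogenic strain under these conditions, r is around 1/50, taking liquid recovery as the reference. A sound device could thus appear wrong by 50-fold. Liquid counts agree with imaging in that strain, making them the better benchmark.

To count in liquid, note that a well receiving volume v of the original sample, at viable concentration c, stays clear with probability exp(−cv). The most probable number is the c that maximises the product of exp(−cv) for clear wells and 1 − exp(−cv) for turbid ones.

Obtain those wells by serially diluting washed cells, 50 µL into 450 µL of drug-free M9-glucose, in triplicate. Allow several hours of lag and approximately 28 doublings without drying. Then S = c(after)/c(before).

Judge the device against this liquid estimate, allowing for roughly fivefold counting error.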